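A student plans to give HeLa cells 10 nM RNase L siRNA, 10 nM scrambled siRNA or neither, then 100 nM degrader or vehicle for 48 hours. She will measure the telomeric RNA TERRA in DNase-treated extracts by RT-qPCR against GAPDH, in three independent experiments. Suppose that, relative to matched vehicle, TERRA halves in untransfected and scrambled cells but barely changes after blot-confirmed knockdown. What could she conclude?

We have three degrader-to-vehicle ratios to compare: about 0.5 in untransfected cells, about 0.5 with scrambled siRNA, and close to 1 after RNase L knockdown. The question is whether anything besides losing RNase L could produce that pattern.

Transfection can stress cells and shift transcript levels, so we should consider the siRNA treatment itself. But each ratio uses its own matched vehicle, which removes a general baseline shift. To mislead us, transfection would have to abolish the response to the degrader, and the scrambled cells show that it does not. A sequence-specific off-target effect escapes that control, but it would have to disable almost the whole response, through an siRNA that also demonstrably removes the very enzyme expected to mediate it. At a modest 10 nM, that is possible but much less likely than the direct explanation.

We can also ask about the denominator, since activated RNase L can cut many RNAs, including GAPDH mRNA. Losing GAPDH would raise the TERRA ratio, though, so it would hide some depletion rather than create it. To fake the halving, GAPDH would need to double with degrader, and only when RNase L is present. That is implausible, and her raw Ct values at equal RNA input would show the roughly one-cycle shift.

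She can therefore conclude that 100 nM degrader lowers TERRA by about half over 48 hours in HeLa cells, and that this reduction depends largely on RNase L. This supports the intended mechanism of recruiting the enzyme to destroy the RNA, although it does not by itself demonstrate direct cleavage or selectivity over other transcripts. A second siRNA or a rescue with siRNA-resistant RNase L would strengthen the case, but the planned comparison already supports that conclusion.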